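In zebrafish where a heat shock must switch on a recombinase to unlock a genome editor, one shock leaves most targets unedited, and three widely spaced shocks look barely better on a gel. An early shock followed by many short, closely spaced pulses gives much more editing. This holds for a Notch-responsive Cas9 that edits a four-site DNA barcode once unlocked by heat-induced CreERT2 recombinase and 4-hydroxytamoxifen (4-OHT). In fish selected for the Cas9 fluorescent marker, roughly four-fifths of mappable brain barcodes are edited after this cycling, against roughly a fifth after one shock.

Because Cre excision is permanent, it is tempting to assume that one shock is enough, or that two more will make up any shortfall. An unedited barcode may then be read as a lineage that never received the signal, when induction was simply too weak. One possible reason is that each pulse supplies CreERT2 only briefly, although total time at 37°C could matter more than pulsing itself. Either way, adopt the whole cycling schedule instead of adding a shock or two.

These conditions work. At 8 hours post-fertilization, heat embryos at 37°C for 35 minutes, then keep them overnight in 10 µM 4-OHT at 28.5°C. At 24 hours, place barcode carriers singly in PCR tubes with 100 µl of 10 µM 4-OHT in embryo medium. Run 16 thermocycler cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, refreshing the drug after the fourth cycle. After the last cycle, at about two days, move the embryos to dishes of 10 µM 4-OHT for four hours at 28.5°C, then raise those expressing the Cas9 marker.

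Cycling favours large deletions spanning several target sites, and about a fifth of recovered barcodes are too short to map. Large deletions suit an edited-or-unedited readout but erase detail that distinguishes clones. Cycling causes no detectable extra mortality in wild-type fish between days two and six, and edited fish can reach adulthood. Loss rates during cycling itself, or in Cas9-expressing fish, aren't established, so count losses from the start.

The benefit with other lines, promoters, barcode designs or stages isn't established. For a different system, split one clutch between your usual schedule and cycling, with matched 4-OHT. At three days, compare sequenced edited fractions in the target tissue of several embryos per group, choosing carriers of both transgenes regardless of whether the Cas9 marker has switched on.

A single shock is fine when you want sparse labelling or smaller deletions. When you need most descendants of signalling cells to carry an edit, use the early shock followed by cycling by default.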